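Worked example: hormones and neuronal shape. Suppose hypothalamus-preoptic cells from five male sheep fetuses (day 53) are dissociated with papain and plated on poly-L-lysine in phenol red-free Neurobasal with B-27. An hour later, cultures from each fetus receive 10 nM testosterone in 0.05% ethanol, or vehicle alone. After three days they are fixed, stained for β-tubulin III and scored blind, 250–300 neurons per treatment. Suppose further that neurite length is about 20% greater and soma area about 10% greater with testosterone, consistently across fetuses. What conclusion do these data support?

The readout is the outline of β-tubulin III-positive cells, so it responds to process extension, soma size and which neurons remain to be measured. If testosterone did nothing, paired cultures scored blind should differ only by scatter, with no consistent direction across fetuses.

Ethanol could affect growth, and 0.05% is roughly 9 mM. However, both arms receive it, so its direct effect is shared. To create the difference, it would have to interact strongly with testosterone, for example by causing damage that the hormone reverses. That is unlikely at this low dose. An ethanol-free culture would show whether the baseline had shifted, but the comparison is valid without one. Likewise, the steroids in B-27 are common to both arms.

Selective survival could also raise the averages if testosterone favoured larger neurons. A 20% gain in length would require a substantial change in the population, and nothing described suggests one. Neuron counts per field would check this, but altered growth is the simpler explanation in young neurons actively extending processes.

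The data support the conclusion that 10 nM testosterone promotes neurite growth and modestly enlarges the soma of cultured male fetal sheep hypothalamus-preoptic neurons, by about 20% and 10% over three days. They do not distinguish androgen receptor action from aromatization to estradiol, or establish a sex difference or the same effect in vivo. Dihydrotestosterone, an androgen receptor antagonist and an aromatase inhibitor would help identify the pathway.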